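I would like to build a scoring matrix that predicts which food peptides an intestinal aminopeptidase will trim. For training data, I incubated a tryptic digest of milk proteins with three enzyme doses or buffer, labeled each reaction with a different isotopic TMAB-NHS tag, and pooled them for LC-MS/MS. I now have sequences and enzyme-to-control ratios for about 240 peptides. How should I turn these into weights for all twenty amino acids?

Plan on seventeen amino acids, because these ratios cannot yet support weights for Cys, Tyr or His. Impurities in TMAB-NHS can iodinate Tyr and His and cyanylate Cys, to a different extent in each tag preparation. Your matrix would learn those chemical losses as enzyme preferences.

1. Repeat the search with variable iodination of Tyr and His (+125.897 and +251.793 Da) and cyanylation of Cys (+24.995 Da).
2. Remove every sequence containing these residues from both training and test sets, even if you only detected it unmodified. That is the form being depleted, and its side products can go unseen. You may lose about half your peptides.
3. Calculate cleavage for the rest as 1 − enzyme intensity / control intensity. Require substrates to show a dose trend, and set rising products aside.
4. Fit the weights, keeping the model small enough for the reduced data, and check it on a replicate with reassigned tags.

Have the predictor flag Cys, Tyr and His as untested. To fill those gaps, measure synthetic substrates or collect label-free data.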